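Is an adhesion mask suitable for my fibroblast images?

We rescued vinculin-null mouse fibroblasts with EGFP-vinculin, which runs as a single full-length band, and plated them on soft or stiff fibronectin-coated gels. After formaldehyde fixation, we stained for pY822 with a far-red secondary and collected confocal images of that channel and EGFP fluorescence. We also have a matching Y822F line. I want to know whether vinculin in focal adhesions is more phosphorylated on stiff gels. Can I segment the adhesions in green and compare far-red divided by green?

Your total signal comes from EGFP fused to the only vinculin these cells make. It therefore reports the protein whatever its conformation or phosphorylation state, and your mask and ratio are appropriate.

Such masks become misleading when the total channel depends on an antibody that misses the modified protein. In fixed developing mouse heart, for example, V9131 and V4505 fail to label cytoplasmic pY822 puncta, possibly because their epitopes are hidden. Your green signal requires no antibody binding, so proceed as usual.

1. Acquire the channels sequentially, with identical settings for both gels and no saturated pixels. Check channel alignment, and use single-color samples to check for bleed-through.

2. Subtract local background from each channel.

3. Segment adhesions on EGFP, applying the same threshold rule and minimum size throughout. Compare cells with similar expression levels, and inspect the outlines on soft gels, where adhesions tend to be smaller.

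4. For each adhesion, calculate mean corrected pY822 intensity divided by mean corrected EGFP intensity. Averaging before dividing keeps dim pixels from producing extreme values.

5. Process the Y822F cells identically on both gels. Their far-red signal shows how much staining occurs without the phosphosite, and the wild-type signal should clearly exceed it. This matters because adhesions contain many other tyrosine-phosphorylated proteins.

6. Summarize the adhesions within each cell, then the cells within each independent experiment. Compare soft and stiff gels using experiments as your replicates.

7. Show both channels and the mask with the same display settings for each condition.

Report the result as relative pY822 signal per unit of adhesion vinculin. It is not an absolute percentage, since the two channels have different brightness and detection efficiency, but a consistently higher value on stiff gels would support greater phosphorylation there.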